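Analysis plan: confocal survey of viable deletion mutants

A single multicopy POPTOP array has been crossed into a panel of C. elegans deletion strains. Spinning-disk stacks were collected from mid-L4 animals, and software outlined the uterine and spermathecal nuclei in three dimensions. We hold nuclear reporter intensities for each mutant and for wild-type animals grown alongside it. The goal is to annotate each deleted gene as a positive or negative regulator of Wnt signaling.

The standard analysis would call a gene negative whenever its mutant is brighter. That rule misclassifies LIT-1, an activator whose loss raises POPTOP two- to threefold in this tissue. The array can gain activity as nuclear POP-1 increases, and neither optical sectioning nor clean deletions remove that ambiguity.

First, establish how the array behaves locally, since reports from different groups conflict. Image temperature-sensitive lit-1 animals shifted for their last day, which should brighten, and sys-1 RNAi animals, which should dim about tenfold. Recalibrate if the stage, tissue or shift timing changes.

Second, subtract background, average the nuclei within each animal, and divide by the matched wild-type mean. Derive cutoffs from wild-type scatter, because the baseline is faint and noisy. Enter each hit simply as "reporter up" or "reporter down."

Third, give bright mutants pop-1 or sys-1 RNAi. Their extra signal should disappear, which confirms dependence without revealing pathway direction.

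Fourth, collect gonadal stacks of GFP::POP-1 and LIT-1::GFP in each hit. Nuclear POP-1 accumulation alongside reduced LIT-1 points toward an export defect that whole-animal blots could overlook.

Fifth, score seam cells, using offspring of homozygous mothers so that maternal product cannot hide a defect. Counts below 16 per side suggest unsignaled anterior fates, whereas roughly 35–45 suggests that POP-1 repression has failed. Both too little and too much LIT-1 lower the count, so interpret it with localization.

Sixth, calculate the posterior/anterior ratio of nuclear GFP::POP-1 for seam sisters. Movement from about 0.75 toward 1 signals loss of asymmetry.

Finally, annotate from the fourth through sixth steps, which carry the most weight. If a bright mutant has surplus nuclear POP-1 and too few seam cells, the gene probably limits POP-1 and may be a positive regulator. Withhold annotation where support is missing. These calls remain provisional because seam cells lie outside the gonad, POP-1 only correlates with brightness, and SYS-1 could also have risen.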